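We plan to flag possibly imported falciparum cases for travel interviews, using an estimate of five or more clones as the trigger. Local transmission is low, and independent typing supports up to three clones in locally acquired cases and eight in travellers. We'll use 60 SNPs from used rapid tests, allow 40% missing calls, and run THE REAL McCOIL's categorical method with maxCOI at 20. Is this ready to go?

Not quite, because you're acting on the extreme outputs of a model whose limit far exceeds anything credible. Errors allowed by a loose limit may be rare overall yet common among the extremes.

In simulations of low transmission, a generous maxCOI can give single-clone, wholly homozygous samples very high estimates, particularly when many calls are missing or minor-allele. The reason isn't established. Your poorer rapid tests could therefore make local cases look imported.

Set maxCOI to 8, which accommodates your travellers, and keep M0 within it. That should reduce the error, but still leaves room for false triggers. Check each flagged sample's heterozygous and missing fractions, and rerun with different caps and starting values. Disregard high estimates in homozygous samples, and raise the cap if those reaching 8 have heterozygosity supporting more.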